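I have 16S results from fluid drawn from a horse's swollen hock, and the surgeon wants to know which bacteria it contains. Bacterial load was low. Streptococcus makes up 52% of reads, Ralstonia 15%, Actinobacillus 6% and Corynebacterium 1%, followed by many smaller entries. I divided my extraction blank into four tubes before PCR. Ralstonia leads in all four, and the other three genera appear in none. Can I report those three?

Report Streptococcus, call Actinobacillus likely, and omit Corynebacterium. Missing from the blanks is insufficient evidence, since trace contaminants average a copy or less per reaction and turn up by luck.

Because Ralstonia dominates every blank, its 15% share of the joint sample is your benchmark. Anything higher is accepted. Anything under 0.2 × 15%, or 3%, is indistinguishable from background. Between 3% and 15%, a genus earns "likely" only when all blanks lack it.

Had your blanks disagreed, this weak sample would need replicate PCRs, keeping only repeatable findings that controls could not account for.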